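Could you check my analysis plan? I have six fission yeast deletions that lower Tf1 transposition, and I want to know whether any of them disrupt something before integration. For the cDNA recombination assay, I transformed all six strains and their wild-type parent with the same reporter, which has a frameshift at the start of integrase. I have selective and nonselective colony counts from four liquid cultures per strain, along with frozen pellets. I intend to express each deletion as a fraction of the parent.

Your comparison is the right one. A frameshift reference causes trouble when the host mutants carry intact integrase, because the protein raises recombination even without catalyzing integration. Such mutants need a stable, catalytically dead integrase as their reference. You put the frameshift element into every strain, however, so that contribution is missing from both sides of your ratio. Go ahead as planned.

1. Correct the colony counts for dilution and plated volume. For each culture, divide recombinants per milliliter by viable cells per milliliter.

2. Average the four cultures for each strain, and divide each deletion's mean by the parent's mean. A deletion that affects only integration should give a ratio near 1, since this reporter cannot integrate in either host.

3. Judge each shortfall against the variation among cultures, including those of the parent. Repeat borderline strains with fresh transformants. A reproducibly low ratio points to impaired expression, reverse transcription, nuclear import or recombination itself.

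4. Quantify Gag from your pellets against a loading control. A reduction of twofold or more suggests a problem with expression or protein stability. This reporter supplies no integrase to measure, so check that protein in the strains you used for transposition.

5. Measure mature cDNA by DNA blot. Normal Gag with little cDNA suggests that cDNA is poorly made or quickly lost. Normal cDNA with few recombinants leaves both import and recombination as possibilities, because a blot of total DNA cannot show what reached the nucleus.

Report deletions with low ratios as having a defect outside integration, allowing that they could have an integration defect too. Those with ratios near 1 and normal protein and cDNA remain candidates for a late step, although this does not prove that the genes act directly in integration. Your ratios need no further adjustment.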